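Seeing partial inhibition, one might decide that a chemically modified transporter still works. But when the targeted site faces the cell's interior, the membrane may have kept the reagent from many copies. Opening it with detergent reveals the full effect.

Cell counts in fish retinas can mislead too. Residual jelly leaves the cells beneath it faintly stained, probably lowering estimates of visual sharpness, so it must be cleared away before staining. Both methods depend on an unobstructed path to the target.

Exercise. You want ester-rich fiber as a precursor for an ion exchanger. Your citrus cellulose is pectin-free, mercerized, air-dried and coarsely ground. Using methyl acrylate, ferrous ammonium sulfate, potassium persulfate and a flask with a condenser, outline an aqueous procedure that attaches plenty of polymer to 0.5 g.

Solution. These reagents also need a way in. The obstruction, comparable to the membrane or jelly, is probably the dried fiber's collapsed pore network. Used directly, it would gain only a few percent and seem a hopeless precursor.

Nothing needs stripping off here, because the decisive step is reswelling. Stir the fiber in 100 mL of water for 24 hours at room temperature. Add equimolar iron and persulfate at 40 °C, wait 15 minutes, add monomer to 0.24 mol/L, and hold at 60 °C for two hours. Nitrogen is unnecessary. Finely ground fiber can reach roughly 80–90% grafting after acetone extraction, but yours is coarse, so check swelling first and then particle size if you get much less.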